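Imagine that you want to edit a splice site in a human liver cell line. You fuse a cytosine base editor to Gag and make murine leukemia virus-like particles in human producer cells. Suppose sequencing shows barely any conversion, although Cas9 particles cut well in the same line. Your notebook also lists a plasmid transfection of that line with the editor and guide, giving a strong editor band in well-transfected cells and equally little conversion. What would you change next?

Most people would try another guide or deaminase, and the weakness of that habit is that it takes protein supply for granted. In particles made in human cells, native Gag coding sequence can leave a fused editor scarce, even when the backbone serves Cas9 well. But look at the transfection. There the editor was plentiful, no particle had to carry it, and it still failed. Recoding Gag leaves the protein unchanged and cannot repair that failure. So go ahead as usual: check the editing window and sequence preference, and choose a guide or enzyme that suits the site.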